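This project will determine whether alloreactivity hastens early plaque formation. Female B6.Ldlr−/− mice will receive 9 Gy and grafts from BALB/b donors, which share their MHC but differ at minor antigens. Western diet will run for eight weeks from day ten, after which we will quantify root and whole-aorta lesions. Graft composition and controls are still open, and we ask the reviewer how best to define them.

Review. One might fear feeding fat to an irradiated gut, but day ten allows for recovery. My concern is that the donor determines more than the variable under study. A control isolates one property only if the other relevant properties stay put, and switching strains moves many at once.

A syngeneic control would remove the mismatch while also installing macrophages from plaque-prone B6 mice. Against that standard, BALB/b grafts can show less plaque even when their T cells are aggravating it, probably because BALB resistance outweighs the injury. You could reject a correct hypothesis. Experience differs among laboratories, so measure the donor effect yourselves.

Define the experimental graft as five million BALB/b marrow cells plus five million splenic T cells, and its control as that marrow alone. Start from about fifteen mice per group, adjusted by pilot data. Add a concurrent B6 pair, and compare the marrow-only arms to see how much donor strain contributes. State in the proposal that the BALB/b pair tests the hypothesis, and that the B6 pair checks whether matched T cells leave plaque unchanged.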